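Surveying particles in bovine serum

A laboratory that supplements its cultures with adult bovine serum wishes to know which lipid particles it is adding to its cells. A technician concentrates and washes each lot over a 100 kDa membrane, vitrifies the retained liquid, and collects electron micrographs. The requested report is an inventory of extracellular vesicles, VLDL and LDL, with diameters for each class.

No single one of these preparations should be trusted for the whole inventory. The membrane holds back immunoglobulins and part of the albumin, even after washing. Superimposed through the ice, these proteins form a granular field in which LDL is hard to recognise. Small particles are consequently undercounted.

Use the retentate only as a survey. In thin vitreous ice, score solid spheres of about 30–80 nm lacking a bilayer as VLDL, and describe objects of 18–25 nm as possible LDL. Neither graininess nor a scarcity of vesicles indicates a failed grid.

To measure vesicles and VLDL more clearly, pass fresh serum through a 35 nm size exclusion column. Segment vesicles by their bilayers, obtain diameters with a Hough circle transform, and check the output against manual annotation. The column depletes LDL and HDL as it removes protein, so size LDL separately, after piloting density ultracentrifugation.

These expectations come from qualitative observations of plasma. Test them in serum by comparing the visibility of a fixed dose of purified LDL in retentate and in buffer.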